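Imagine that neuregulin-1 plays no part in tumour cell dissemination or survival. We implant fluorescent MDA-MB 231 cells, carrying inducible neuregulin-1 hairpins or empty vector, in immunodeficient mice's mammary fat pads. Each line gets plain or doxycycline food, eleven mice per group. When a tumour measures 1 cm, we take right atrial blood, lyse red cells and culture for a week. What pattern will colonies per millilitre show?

With neuregulin-1 out of the picture, any difference between your groups would have to come from the treatment or the assay. Counting colonies from blood was developed for metastatic tumour lines that survive red cell lysis, attach to plastic and grow from single cells. MDA-MB 231 cells meet those requirements, and their fluorescence distinguishes them from adherent mouse cells. They are motile and form loose colonies, which makes counting less tidy, but that should affect all groups alike.

The assay also relies on comparing tumours of similar size. Doxycycline can inhibit mitochondrial translation and slow growth, and smaller tumours might shed fewer cells. That could matter if you bled every mouse on the same day, but you are sampling each when its tumour reaches 1 cm. A modest delay would mostly change the collection date. Doxycycline can also inhibit metalloproteinases, though substantial inhibition generally takes higher concentrations than induction diets produce, and little drug will remain after washing and plating. Any remaining effect should appear in the empty-vector mice too.

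Separately derived lines can differ in shedding or plating efficiency, particularly if they are clones. That could shift one line's baseline, but it would do so on both diets, so comparing each line with itself deals with it.

I would expect similar colonies per millilitre in all the groups, with no drop specific to hairpin tumours on doxycycline, even if knockdown is efficient. Individual mice will probably vary widely, with some giving few or no colonies. The informative comparison is the doxycycline-to-plain-food ratio for each hairpin line against the same ratio for empty vector. Those ratios should be about equal, and most likely close to one.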